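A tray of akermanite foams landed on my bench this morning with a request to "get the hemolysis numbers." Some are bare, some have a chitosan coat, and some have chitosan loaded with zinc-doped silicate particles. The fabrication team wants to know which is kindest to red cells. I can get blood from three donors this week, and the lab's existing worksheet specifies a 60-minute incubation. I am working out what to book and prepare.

I should measure at 24 hours as well as at one hour, with a full set of controls for each. Akermanite doesn't stop reacting when the worksheet says to stop. All three foams could read near zero at first, yet by morning one might have lysed a substantial fraction of the cells while another has barely touched them.

For each donor, three materials in triplicate at two times makes 18 sample tubes. I'll add 3-hour and 8-hour sets only if the team cares when damage begins. I'll try 90 mg of foam with 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline. That ratio is just a starting guess, but it must be identical everywhere.

The overnight rack needs its own saline negative, water-lysed positive and cell-free foam blanks, exactly as the early rack does. Otherwise I'd count aging cells and ceramic dust as damage caused by the foam.

Both racks go in at 37 °C. At each endpoint I'll pellet, move the supernatant to a clean tube and spin again. My A will be A541 minus A700, with the relevant blank taken off. Then percent lysis is 100 × (A_foam − A_negative)/(A_positive − A_negative), never mixing racks.

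What could fool me? The coating might soak up hemoglobin, so I'll keep each foam in dilute lysate for 24 hours and look for lost signal. I'll log pH too, though a rise wouldn't prove the cause. If the overnight saline turns pink, I need fresher blood. If everything lyses, I'll cut the loading or use an intermediate endpoint.

The team will get both columns, ranked by the 24-hour one. I'll explain that the 2% and 5% cutoffs belong to short tests and that static, plasma-free tubes are probably harsher than tissue. Support for this pattern is still narrow, so I won't guess which coating wins.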